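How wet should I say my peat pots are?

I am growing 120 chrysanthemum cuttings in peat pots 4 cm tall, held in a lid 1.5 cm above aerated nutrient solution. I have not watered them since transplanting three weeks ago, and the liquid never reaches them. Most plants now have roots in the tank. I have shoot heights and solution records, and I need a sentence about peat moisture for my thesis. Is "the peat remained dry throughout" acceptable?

Look under each pot, without lifting it, for wet roots clinging together between the peat and the solution. As few as three can wick enough liquid across your gap to hold the peat above 70% water by volume. Inspect them in place because lifting can create bundles.

Surface tension draws parallel roots together, and solution climbs the channels between them. A pot can therefore be dry before its roots cross and very wet afterwards, although nobody waters it.

Then work through these steps.

1. Classify every pot as having no roots in the solution, separate roots, or a continuous wet bundle. Record the gap and pot height too.
2. Expect unconnected pots to dry, possibly below 30%, and bundled pots to hold roughly 70% or more. Assign no value to pots with separate roots until you have measured them. Plentiful roots do not guarantee a bundle.
3. Weigh the peat from several pots per class, oven dry it to constant weight, and reweigh it. Percent water is 100 × grams lost / pot volume in cubic centimetres.
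4. Sample now, and cover the period just after transplanting with a fresh batch. Today's values cannot tell you what happened then.
5. Separate the bundles under a few spare pots and see whether they dry relative to undisturbed ones. This check matters because the expected percentages rest on limited observations.
6. Compare plant weights between classes, since very wet peat holds little air. Bear in mind that compaction could also explain a difference.

In your thesis, replace "remained dry" with the frequency and measured moisture of each class, and state whether roots provided a capillary connection. A single mean could hide both dry and nearly saturated pots.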